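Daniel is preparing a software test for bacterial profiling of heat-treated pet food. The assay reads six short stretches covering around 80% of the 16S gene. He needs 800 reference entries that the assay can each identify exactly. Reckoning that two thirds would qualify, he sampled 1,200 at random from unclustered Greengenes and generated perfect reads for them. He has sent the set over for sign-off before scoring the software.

Review: The set is likely to supply only about 470 qualifying entries, some 40% short of the target. Two thirds is too optimistic for a reference this dense. Extra regions make groups of look-alikes much smaller, but most entries retain at least one relative that differs only where the assay is blind. Roughly 40% end up unique, and scoring the others as exact targets would blame the software for missing information.

Daniel should establish his own rate, since that figure has been worked out for only one panel and database. After settling duplicates and ambiguous bases, he should simulate PCR across all of Greengenes with up to two mismatches per primer. He should then group entries by their sequenced, primer-free bases, counting a failed region as a distinct outcome. Comparing only his 1,200 would hide most look-alikes.

With p as the proportion that amplify and have no match, he can select 800 of those directly, or sample enough that Np − 2.33√(Np(1−p)) ≥ 800 for 99% confidence. That means about 2,190 entries at p = 0.39, or 2,450 at a cautious 0.35.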